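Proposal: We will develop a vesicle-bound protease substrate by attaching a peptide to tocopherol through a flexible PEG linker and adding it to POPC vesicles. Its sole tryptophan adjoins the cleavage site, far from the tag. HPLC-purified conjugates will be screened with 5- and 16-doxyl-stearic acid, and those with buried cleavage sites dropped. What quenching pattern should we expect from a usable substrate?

Review: Fluorescent leftovers from synthesis would be the usual concern, but the HPLC step deals with those.

My concern is that the screen treats a label near the end of a floppy chain as a fixed landmark. A label free to roam can touch targets far from its assigned position, and they are then credited with that position.

You might expect an exposed site to escape 16-doxyl. In this kind of system, however, a surface tryptophan can respond to 16-doxyl while showing nothing with 5-doxyl, probably because the chain end visits the interface. The evidence comes from one peptide family, so I cannot promise that pattern, but your screen would reject a usable substrate that gave it.

Please state that quenching by 16-doxyl alone assigns no depth and disqualifies no candidate. Select instead on acrylamide quenching and emission spectra, each measured with and without vesicles, and include the untagged peptide. Expect an exposed tryptophan to retain roughly 60–100% of its buffer quenching constant and to emit near 350 nm. A conjugate that never attaches would also pass these tests, so require a binding curve from vesicles labelled with di-8-ANEPPS. Drop a candidate as buried only when strong protection from acrylamide coincides with a blue shift.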